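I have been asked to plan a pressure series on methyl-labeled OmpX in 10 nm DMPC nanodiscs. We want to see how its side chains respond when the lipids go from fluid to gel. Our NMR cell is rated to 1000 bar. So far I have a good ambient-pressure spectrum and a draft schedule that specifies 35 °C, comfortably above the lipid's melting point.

What stands out is the barrel sitting in such a small disc. There is room for only about four lipid shells, and simulations suggest that the inner two stay disordered while the others gel late. That should act like roughly 10 °C of extra warming.

I estimate the midpoint as P ≈ 60 bar/°C × (T − 25 °C) + ΔP. Without protein, 35 °C gives 600 bar, so the draft looks sensible. Adding ΔP ≈ 600–650 bar gives 1200–1250 bar, beyond our cell. I will work at 25 °C, where loaded discs should still start fluid and reach their midpoint near 600 bar.

That offset rests on one system, so I need my own. I will record proton spectra of loaded and empty discs every 100 bar, waiting 15 minutes per step, and locate each acyl-chain intensity inflection. It should move to higher pressure on warming and vanish with a low-melting unsaturated lipid. Only spectra above the loaded-disc transition will be labeled as having gelled outer lipids, with a probably fluid-like layer around OmpX.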